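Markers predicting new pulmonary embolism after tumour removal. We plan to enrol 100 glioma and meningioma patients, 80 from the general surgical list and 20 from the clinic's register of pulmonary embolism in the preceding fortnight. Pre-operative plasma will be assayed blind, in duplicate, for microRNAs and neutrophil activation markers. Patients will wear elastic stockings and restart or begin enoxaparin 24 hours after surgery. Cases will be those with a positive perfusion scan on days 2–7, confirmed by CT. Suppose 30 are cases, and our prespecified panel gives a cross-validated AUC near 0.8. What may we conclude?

The case definition records emboli present after surgery, without establishing when they formed. A few silent pre-operative emboli among general-list patients might distort the result modestly. Here, however, 20 participants are recruited because they had an embolism in the preceding fortnight. Perfusion defects commonly persist for weeks to months, so most could scan positive on days 2–7 without any new event. CT confirms a clot but cannot reliably date it without earlier images.

These patients could supply up to two thirds of the 30 cases. Their plasma also differs from that of most non-cases through recent thrombosis, associated neutrophil activation and probably anticoagulant treatment. Giving everyone enoxaparin afterwards does not cancel those differences, and blinding and cross-validation preserve them.

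The effect is large enough to explain the result. As a rough illustration, if 18 cases came from the register and were distinguished from non-cases with an AUC of 0.95, while the other 12 were distinguished only by chance, the overall AUC would be (18 × 0.95 + 12 × 0.5)/30, or 0.77.

An AUC near 0.8 therefore would not establish prediction of new embolism. The panel would quite likely be recognizing recent embolism or its treatment. The 80 general-list patients should be analysed separately, accepting that perhaps only 10–15 cases will remain. A sound predictive study needs pre-operative imaging and should count only new defects, with register patients excluded or analysed separately and the panel compared against clinical history alone.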